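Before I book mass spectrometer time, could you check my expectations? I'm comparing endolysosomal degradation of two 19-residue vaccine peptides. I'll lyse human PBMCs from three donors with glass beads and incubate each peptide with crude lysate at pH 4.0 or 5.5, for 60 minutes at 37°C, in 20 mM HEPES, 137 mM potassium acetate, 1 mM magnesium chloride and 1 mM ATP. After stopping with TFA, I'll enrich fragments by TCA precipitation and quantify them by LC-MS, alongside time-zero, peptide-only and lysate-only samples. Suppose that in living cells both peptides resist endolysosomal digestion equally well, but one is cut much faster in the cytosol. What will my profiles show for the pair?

Glass-bead lysis releases cytosolic enzymes along with the lysosomal ones, so the question is whether the activity that cuts one peptide faster in the cytosol will carry on in your tubes. To separate the pair, it would have to compete with the cathepsins under acidic conditions.

The proteasome, thimet oligopeptidase, tripeptidyl peptidase II and the main cytosolic aminopeptidases work best near neutral pH. At pH 4.0, roughly three units below that, they should be essentially inactive, ATP notwithstanding, while cathepsin D and several cysteine cathepsins work well. At pH 5.5 a little cytosolic activity may survive, but cathepsins such as B, L and S are near their best and should dominate. Will the pH hold once the lysate goes in? HEPES does little in this range, but 137 mM acetate, with a pKa near 4.8, buffers at both of your settings. The acidity therefore selects the enzymes you want without any need to purify the organelles.

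You should see the two peptides surviving about equally well, with similar fractions left intact at 60 minutes relative to time zero, at both pH 4.0 and pH 5.5. Their fragments will differ because their sequences do, and the preferred cleavage sites may shift between the two pH values. The large cytosolic difference should be largely absent from these profiles, so go ahead and book the time.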